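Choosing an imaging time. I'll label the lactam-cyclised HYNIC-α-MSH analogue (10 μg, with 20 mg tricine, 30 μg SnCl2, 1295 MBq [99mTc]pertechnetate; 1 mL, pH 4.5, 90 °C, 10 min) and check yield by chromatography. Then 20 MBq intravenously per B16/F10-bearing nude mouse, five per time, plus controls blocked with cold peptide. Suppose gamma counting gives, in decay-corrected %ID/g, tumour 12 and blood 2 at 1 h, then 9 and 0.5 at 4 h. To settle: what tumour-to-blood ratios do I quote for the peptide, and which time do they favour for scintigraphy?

Tumour-to-blood is 12/2 = 6 at 1 h and 9/0.5 = 18 at 4 h. The tumour keeps three quarters of its uptake while blood falls to a quarter, so contrast triples. Lower tumour uptake in the blocked mice will show how much is receptor mediated.

These values are decay corrected, but the camera sees only the activity that remains, so could waiting cost too many counts? With a 6 h half-life, the extra 3 h leaves about 71%. Including washout, the tumour count rate at 4 h is roughly 53% of that at 1 h. In absolute terms, 20 MBq × 0.09 per gram × 0.63 remaining since injection gives about 1.1 MBq per gram of tumour. That is ample for mouse scintigraphy, and roughly doubling the acquisition time would recover the earlier counts. Decay affects blood and tumour equally, so it leaves the ratios unchanged.

I'll quote tumour-to-blood ratios of 6 at 1 h and 18 at 4 h, which favour imaging at 4 h.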